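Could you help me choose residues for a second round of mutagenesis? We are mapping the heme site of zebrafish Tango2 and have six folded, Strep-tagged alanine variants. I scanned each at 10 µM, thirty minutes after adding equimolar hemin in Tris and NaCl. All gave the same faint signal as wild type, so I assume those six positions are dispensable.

Keep those positions in play, because even wild type may barely have started binding. In this family, ferric hemin's Soret signal can lag beyond four hours, and reductant can accelerate and amplify it. That evidence is mostly bacterial, so test your wild type first. Repeat your mixture with and without 5 mM fresh DTT, protected from light, and follow 412 nm hourly for six hours. Subtract blanked protein-only and hemin-only controls treated identically. Then titrate all seven proteins under the better condition, allowing each to plateau, before choosing new residues.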